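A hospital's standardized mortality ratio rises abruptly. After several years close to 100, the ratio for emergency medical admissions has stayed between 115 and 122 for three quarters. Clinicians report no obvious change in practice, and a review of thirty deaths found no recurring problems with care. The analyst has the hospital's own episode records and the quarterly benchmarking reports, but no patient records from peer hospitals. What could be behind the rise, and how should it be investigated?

My best bet is that a recording change has lowered expected deaths. Plot observed deaths, expected deaths and admissions monthly, then ask coders and managers what changed at the step.

If expected deaths fell with admissions steady, check comorbidities per record, palliative coding, symptom diagnoses and uncoded episodes. Have 50 to 100 records from each side independently recoded, and resubmit corrections. If short stays disappeared, patients may have moved to same-day care, so compare periods excluding zero-day stays.

If your records look unchanged, ask the benchmarker about rebasing and request both periods under one model.

If observed deaths rose, split them by diagnosis, ward, weekday and length of stay, checking for lost hospice capacity and emergency department delays. If the extra deaths fall on the arrival day, ask whether emergency department deaths have started being recorded as admissions. Thirty reviews cannot exclude worse care, so review any cluster, or commission a larger independent review if the rise remains unexplained.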